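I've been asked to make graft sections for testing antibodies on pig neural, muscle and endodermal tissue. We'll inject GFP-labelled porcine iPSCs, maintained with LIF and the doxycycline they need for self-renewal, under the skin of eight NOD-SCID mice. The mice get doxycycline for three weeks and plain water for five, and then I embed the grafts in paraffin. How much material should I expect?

For most of this schedule, the cells will be without the signal that keeps them multiplying. That assumes that a push at the start produces something self-sustaining. If the support is instead needed continuously, removing it can undo the growth, and waiting longer only costs material.

Here the support is doxycycline, and even a well-established graft can shrink without it, probably because its cells still rely on the reprogramming factors. At three weeks mine may be barely palpable. A week of plain water can halve the diameter, which leaves about an eighth of the volume. I don't know whether they would vanish by week eight, but I might be left with only scraps, and could end up rejecting a good antibody because its target tissue was missing.

So I'll build the bulk first. The mice will have 2 mg/mL doxycycline in their water from injection until each tumor approaches 10 mm, within humane limits. I'll allow roughly seven weeks, though the evidence for that timing is thin, and count on only about four tumors. Then I'll change to plain water, measure daily and collect on day seven, when markers of all three germ layers can already be detected. Any graft that halves in diameter or falls to 5 mm comes out sooner.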